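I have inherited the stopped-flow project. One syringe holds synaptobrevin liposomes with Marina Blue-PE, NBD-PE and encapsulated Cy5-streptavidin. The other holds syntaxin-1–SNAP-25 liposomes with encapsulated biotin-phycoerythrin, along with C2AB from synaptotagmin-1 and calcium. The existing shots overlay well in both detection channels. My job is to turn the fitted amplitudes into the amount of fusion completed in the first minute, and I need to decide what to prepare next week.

Fast mixing improves my time resolution, but every shot so far uses one assignment of probes. With C2AB, exchanging the probes between populations can shrink both amplitudes greatly. Overlapping shots cannot warn me of that, so the exchange comes first.

1. I will make four batches. Synaptobrevin batch V1 and syntaxin-1–SNAP-25 batch T2 get Cy5-streptavidin and 1.5 mol% of each lipid dye. T1 and V2 get biotin-phycoerythrin.
2. I will use 1:600 protein:lipid, load each content probe at 4 µM and aim for 0.25 mM lipid per population after mixing.
3. I will compare V1 with V2, and T1 with T2, for size, protein incorporation and lipid concentration. Batches sharing probes must have matching spectra with and without detergent, or a poor preparation could imitate an orientation effect.
4. I will shoot V1 + T1 and V2 + T2 under every condition, repeating with fresh preparations. The cell will contain 5 µM unlabeled streptavidin, which I will leave out of the content detergent calibration.
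5. If available, Munc18-1, Munc13-1, NSF and αSNAP will provide an efficient reference that should be nearly symmetric.
6. For both membranes, I will measure E = 1 − F/F₀ at several dye densities, with F and F₀ the dilution-corrected donor intensities before and after detergent. One equal-sized fusion round from density x gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), roughly 15–20% here.
7. I will titrate each content probe against the other, since their ratio affects the signal.

The two orientations get separate amplitudes in my report. If they disagree beyond preparation scatter, I cannot give either, or an average, as the amount fused. Dye transfer or repeated fusion by an active subset could be responsible, although both explanations are unproven, and there is no general correction. If they agree and contents mix, I can proceed with my calibrations.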